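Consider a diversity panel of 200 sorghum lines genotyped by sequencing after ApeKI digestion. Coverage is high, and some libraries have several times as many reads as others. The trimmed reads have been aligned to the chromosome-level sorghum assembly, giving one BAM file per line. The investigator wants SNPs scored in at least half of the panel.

The choice of workflow depends on how loci are matched between samples. When no genome exists, tags must be assembled within samples and merged by sequence similarity. In that setting, cstacks can silently lose shared tags, especially deeply covered ones. The remedy is to recluster pooled, sample-labelled consensuses using ustacks with `-m 1`, filter by presence, and collapse tags at least 98% identical so that alleles do not become separate references.

Here, the reads are already aligned to an assembly. Genomic coordinates establish which reads belong to the same locus, so there is no tag-merging stage at which to lose them and no tag reference to deduplicate. High coverage alone gives no reason to build one.

Proceed with ordinary reference-based calling. Exclude ambiguous alignments and call variants jointly with GATK. Do not remove duplicates by position, because GBS reads naturally begin at the same cut sites. Where heterozygotes must be distinguished, set genotypes supported by fewer than about eight reads to missing. Finally, retain SNPs scored in at least 100 lines.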